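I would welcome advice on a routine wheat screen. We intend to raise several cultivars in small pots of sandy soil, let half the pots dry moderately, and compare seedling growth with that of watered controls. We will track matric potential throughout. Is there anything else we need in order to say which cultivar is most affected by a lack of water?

Yes, measure penetration resistance too. In loamy sand it can increase around threefold with moderate drying, enough to stunt wheat that lacks neither water nor nitrate. Let plants dry spare pots to your target, then compare their root zones with wet ones using a 2 mm, 30° cone penetrometer. Keep nutrition and drying speed uniform. If both sets read low and alike, skip hardening controls. A rise shows harder soil, though its part in the stunting remains uncertain. Give both soil measurements, and describe your ranking as sensitivity to soil drying until you separate the stresses.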